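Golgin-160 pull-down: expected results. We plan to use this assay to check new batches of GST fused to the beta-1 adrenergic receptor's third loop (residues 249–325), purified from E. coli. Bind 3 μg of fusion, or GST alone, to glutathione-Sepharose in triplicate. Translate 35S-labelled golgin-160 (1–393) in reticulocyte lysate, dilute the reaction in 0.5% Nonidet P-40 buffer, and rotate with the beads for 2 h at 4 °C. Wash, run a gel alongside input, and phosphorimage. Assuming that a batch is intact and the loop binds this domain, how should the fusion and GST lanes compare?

I first ask what differs between the two sets of beads besides the loop. At equal mass, GST (about 26 kDa) supplies roughly 1.3 times as many molecules as the fusion (about 35 kDa). Background from the tag therefore won't cancel exactly, but the mismatch is small and works against a false positive. Resin, lysate and labelled input are shared, so sticking to the beads should be similar.

I also wonder whether a reticulocyte protein could bridge golgin-160 to the loop. That wouldn't cancel, since a bridge recruited by the loop would be absent from the GST beads. It would have to survive dilution and washing in sufficient quantity, which is possible, though nothing here points to it. More importantly, it would only affect a claim of direct binding. For checking batches of a loop already assumed to bind, either route gives a loop-dependent signal.

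I expect a clear labelled golgin-160 (1–393) band in all three fusion lanes, migrating with the input band, and little or none with GST alone. Recovery may be only a modest fraction of input. Clear enrichment over GST is a reasonable pass for a new batch.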